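A clipped band of annexin A2, near 33 kDa, persists when endothelial cells in serum receive a plasmin inhibitor. Plasmin does cut this surface protein, but another protease cuts it too, leaving a fragment of almost the same size.

Mouse nerves lacking two lidocaine-sensitive channels still release a signalling peptide at 30 mM lidocaine, partly by drawing on internal calcium stores. In each case, a real contributor is overlooked because another process yields the same observation.

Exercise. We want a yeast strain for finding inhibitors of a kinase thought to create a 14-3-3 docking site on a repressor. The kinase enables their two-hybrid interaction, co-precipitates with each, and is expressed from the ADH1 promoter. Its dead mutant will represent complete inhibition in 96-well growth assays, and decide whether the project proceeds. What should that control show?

Solution. We are blocking one mechanism while watching an outcome that two might sustain, so the block may be invisible. Catalysis corresponds to plasmin or the channels, and a probable kinase bridge between the partners to the other protease or the calcium stores. The control may well grow, tempting us to abandon a valid target.

Such growth would make the strain unsuitable for finding catalytic inhibitors, but would leave phosphorylation undetermined. We have no ready blocker for a bridge, so change the assay. Co-express the repressor in mammalian cells with active kinase, dead kinase or empty vector, checking expression. Measure its phosphoprotein stain relative to total protein, and its pull-down by 14-3-3 relative to input. Proceed with the target if the active kinase exceeds both controls on both counts.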